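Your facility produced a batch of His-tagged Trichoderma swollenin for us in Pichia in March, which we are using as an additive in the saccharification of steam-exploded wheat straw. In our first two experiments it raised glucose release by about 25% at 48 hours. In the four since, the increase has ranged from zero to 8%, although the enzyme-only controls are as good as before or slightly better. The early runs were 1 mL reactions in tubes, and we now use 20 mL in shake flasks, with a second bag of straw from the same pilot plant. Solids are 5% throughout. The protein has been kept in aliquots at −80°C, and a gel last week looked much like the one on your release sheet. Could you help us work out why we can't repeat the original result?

The likeliest explanation is that the new straw or the move to flasks has left swollenin less to do. Bags from one plant can differ in pretreatment severity and accessibility, and better mixing may disperse fibres that swollenin previously helped separate. Both fit your slightly improved controls. Loss of activity is less likely at −80°C, although a gel cannot exclude it.

I suggest running both bags in both vessel formats, each with enzyme alone, enzyme plus swollenin, and enzyme plus the same mass of BSA. Use triplicates and a freshly thawed aliquot, and sample at 6, 24 and 48 hours. Remeasure each bag's moisture first, wash both identically, and match doses per gram of dry solids. If the first bag is gone, the vessel comparison is still worthwhile.

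A benefit that follows the bag points to the straw, while one confined to tubes points to mixing or surface effects. In either case, try half and quarter cellulase doses in the flasks, where there is more room for improvement. If BSA works equally well, the original gain probably came from protecting cellulase against adsorption to lignin or plastic.

Check the slurry pH too, since bags can differ in residual acid. An expansin's benefit can fade at its partner enzyme's optimum, though this may not hold for swollenin. If the pH differs, test with and without swollenin at both values.

Should the original straw in tubes also show nothing, please send us an aliquot and your raw data so we can look into protein activity and scatter in the early runs.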